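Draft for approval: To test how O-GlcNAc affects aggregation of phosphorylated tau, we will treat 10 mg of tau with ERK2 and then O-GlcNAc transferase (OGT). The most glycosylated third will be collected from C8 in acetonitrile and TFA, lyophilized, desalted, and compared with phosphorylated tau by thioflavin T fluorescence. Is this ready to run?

Comments: Solvent carryover could disturb aggregation, but drying and desalting deal with that. The weak point is asking a column to recognise one small addition on molecules that already differ in many ways. Their elution profiles overlap, so every cut can contain much the same blend.

Here the phosphoforms probably conceal the sugar's shift. C8 enriches glycosylated tau only before phosphorylation, so your chosen third would be no richer than the crude reaction, and a real effect on aggregation could look negligible.

Reverse the order. Prior phosphate helps OGT only about 1.4-fold, while prior sugar hardly changes ERK2's total.

1. Incubate 0.8 mM unmodified tau with 10 µM OGT and 10 mM UDP-GlcNAc for three days at 31°C.
2. Heat, centrifuge, and collect narrow C8 fractions, ranking them by MALDI-TOF.
3. Desalt the poor fractions, then glycosylate and fractionate them again.
4. Phosphorylate the combined, desalted rich pools with ERK2, and keep all the product.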